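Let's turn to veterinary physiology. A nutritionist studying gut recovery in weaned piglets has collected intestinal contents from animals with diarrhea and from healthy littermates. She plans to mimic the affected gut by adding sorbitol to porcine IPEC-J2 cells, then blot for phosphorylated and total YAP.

Her first instrument should be the osmometer. Each extra mOsm/kg in affected animals calls for about 1 mM sorbitol. In mouse colon recovering from chemical colitis, that comes to merely 0.1 M. Twenty minutes at that level reduces YAP phosphorylation and boosts target genes, requiring OXSR1 but seemingly not NLK. Borrow a standard 0.2 M or higher, and phosphorylation climbs instead. Pigs may differ, and results already vary among labs, so she should check her calculated dose alongside 0, 0.05, 0.1, 0.2 and 0.4 M in equally dense cultures.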